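In the E1-complementing lines HEK293 and HER911, 5-ethynyl-2′-deoxycytidine (EdC) fails to label replicating adenoviral DNA, whereas 5-vinyl-2′-deoxyuridine (VdU) labels it. EdC with copper click staining works in A549 cells, so carrying that protocol over seems reasonable, but it gives no useful signal even though the viral DNA is replicating.

**What should I use in these lines?**

Add 50 µM VdU from 16 to 20 hours after infection. Then fix, permeabilize, and immunostain viral DNA-binding protein (DBP) to mark replication compartments. Stain with fresh 50 µM acridine orange–6-methyl-tetrazine (AO-6MT) in PBS for 4 hours at 37°C. Include a control without VdU.

The dye matters. AO-6MT intercalates into DNA and detects VdU, whereas the conventional tetrazines XFD488-6MT and 5-TAMRA-6MT fail in its place. Staining takes twice as long as copper click, and acridine orange overlaps spectrally with GFP. Use fixed samples, since prolonged AO-6MT treatment of living VdU-labeled cells stalls replication.

**Why does EdC fail?**

One untested explanation is that the kinases in these lines activate VdU but not EdC. Alternatively, the cells may have too little cytidine deaminase to convert EdC into a usable form. VdU works either way.

**How far does this hold?**

The failure is established for imaging adenovirus C5 in HEK293 and HER911 cells. Other lines may share it.

AO-6MT also reveals genomes inside intact wild-type and E1-deleted particles labeled with VdU continuously from 4 hours after infection. Choose VdU for particles from these two lines too, although this advice does not rest on a direct comparison with EdC.

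**How do I check another line?**

For lines other than these three, pulse infected coverslips for 4 hours during viral replication with either 2.5 µM EdC or 50 µM VdU. Fix, immunostain DBP, and apply the matching click stain. Include no-analog controls and infected, EdC-pulsed A549 cells.

If DBP compartments show EdC well above background, keep EdC. If only VdU labels them while the A549 control stains, switch to VdU. If neither does, check infection, timing, and staining, then repeat. This check detects the problem without identifying its cause.

**When is EdC still right?**

Keep EdC for replication-competent adenovirus in A549 cells, including imaging beside GFP with a far-red azide and two-color pulse-chase experiments with VdU. In HEK293 or HER911 cells, go straight to VdU with AO-6MT.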